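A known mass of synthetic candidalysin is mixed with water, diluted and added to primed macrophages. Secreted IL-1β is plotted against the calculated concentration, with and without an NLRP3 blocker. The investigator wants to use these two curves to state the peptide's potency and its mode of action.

Calculated concentration equals dissolved peptide plus undissolved peptide. In water the second term can dominate, so the curve understates potency. Undissolved particles are also engulfed and can stimulate NLRP3, so the blocker may be suppressing their contribution. Both errors shrink as the undissolved term approaches zero. Hence, reconstitute the dry material in neat DMSO at 1 mM, dose at roughly 1 µM and lower against matched 1% DMSO controls, and verify by 200× microscopy that microparticles are gone before inferring a pathway. Because reports conflict, compare both solvents in your own cells.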